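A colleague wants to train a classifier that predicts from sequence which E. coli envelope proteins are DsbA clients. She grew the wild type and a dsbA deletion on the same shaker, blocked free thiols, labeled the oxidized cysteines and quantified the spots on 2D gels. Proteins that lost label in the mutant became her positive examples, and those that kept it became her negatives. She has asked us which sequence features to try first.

The negative set needs repair before features matter. In shaken cultures, some real clients gain disulfides without DsbA, probably from air, and sharing a shaker does not cancel this. The classifier would learn to reject them.

She should regrow both strains from a thin inoculum in completely filled, sealed screw-cap tubes, with a shaken pair alongside. At OD600 0.4, or before growth levels off, she should open each tube and immediately add 1.8 mL to 200 µL of ice-cold 100% (w/v) TCA. After at least 20 minutes on ice, labeling proceeds as before.

She should normalize to abundant cytoplasmic spots, calculate label per protein, and divide wild type by mutant within each condition. Envelope proteins reproducibly reaching 1.5-fold in either condition become candidate positives, although a hit confined to sealed tubes may not need DsbA in air.

Evidence for this oxygen effect is limited, so she should confirm that OmpA loses much more label in the sealed mutant than in the shaken one before rebuilding her training set.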